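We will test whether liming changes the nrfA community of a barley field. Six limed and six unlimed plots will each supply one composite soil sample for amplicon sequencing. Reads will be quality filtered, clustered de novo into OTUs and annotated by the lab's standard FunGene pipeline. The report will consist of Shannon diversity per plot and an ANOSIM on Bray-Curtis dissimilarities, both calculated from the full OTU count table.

Reference database. The choice of references matters in agricultural soil when abundant nrfA OTUs that respond to treatment must be named. FunGene's plain lineages leave many of them classified only as Bacteria, and clade-prefixed references that include soil clones leave far fewer unclassified.

Neither of our outcomes uses a name. De novo clustering groups reads by their similarity to one another, and both statistics come from the resulting counts. An OTU contributes exactly the same whether it is assigned to a genus or left unclassified, so a different naming database could not alter the result.

Analysis steps:

1. Retain all OTUs that pass quality control, regardless of annotation.
2. Subsample the plots to a common read depth.
3. Calculate Shannon diversity as H = −Σ p ln p, where p is each OTU's share of a plot's reads, and compare treatments with plots as replicates.
4. Calculate Bray-Curtis dissimilarities and run ANOSIM, permuting treatment labels among plots.

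We will keep the standard pipeline and build no additional database.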